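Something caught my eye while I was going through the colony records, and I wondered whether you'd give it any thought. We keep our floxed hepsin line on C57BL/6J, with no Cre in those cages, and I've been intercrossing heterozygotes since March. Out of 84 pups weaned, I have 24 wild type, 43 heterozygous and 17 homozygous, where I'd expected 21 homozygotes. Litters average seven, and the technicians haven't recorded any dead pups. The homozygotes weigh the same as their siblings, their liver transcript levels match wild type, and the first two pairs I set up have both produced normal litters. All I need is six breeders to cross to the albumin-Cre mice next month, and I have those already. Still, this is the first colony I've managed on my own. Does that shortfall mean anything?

No, that shortfall is well within chance. Against the expected 21, 42 and 21, your counts give a chi-square of about 1.2 with two degrees of freedom, or a p value of about 0.55. A perfectly normal colony would stray at least that far more than half the time. Normal litter sizes, weights, transcript levels and fertility all agree that the floxed allele is behaving.

Go ahead with your six breeders next month. Cross them to albumin-Cre, then mate the Cre-positive, floxed heterozygous offspring to floxed homozygotes without Cre. A quarter of those pups should be liver knockouts and a quarter Cre-negative homozygous controls. Keep a homozygous pair going in the meantime, so you have young mates ready for that second cross.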